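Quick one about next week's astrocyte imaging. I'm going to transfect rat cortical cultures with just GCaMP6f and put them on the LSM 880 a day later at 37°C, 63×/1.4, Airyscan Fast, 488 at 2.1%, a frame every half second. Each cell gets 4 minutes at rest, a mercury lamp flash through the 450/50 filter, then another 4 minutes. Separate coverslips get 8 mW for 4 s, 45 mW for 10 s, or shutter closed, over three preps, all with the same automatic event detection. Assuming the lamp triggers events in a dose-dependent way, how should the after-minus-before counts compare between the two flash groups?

The 45 mW, 10 s group should show the larger after-minus-before increase in events. The 8 mW, 4 s group should show a smaller rise, and the shutter-closed group should stay near zero.

The weaker flash delivers 32 mJ and the stronger one 450 mJ, about 14 times as much through the same filter and objective. I wouldn't expect 14 times the extra events, though. The response may have a threshold or level off, and closely spaced events can merge into one detection. Since power and duration both change, you'll be comparing two overall doses.

I did wonder about the 488 laser, since if blue light triggers events, eight minutes of scanning could add some of its own. But it's at a low setting, and every group gets the same 960 or so frames. A steady contribution drops out when you subtract each cell's baseline, and any gradual build-up will appear in the shutter-closed cells too. It gives no reason for the order of the two flash groups to change, and you already have the right control for it.

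Leave the flash frames out of the detection, keep the two four-minute windows equal, and calculate the difference for each cell. Then summarize by coverslip and compare the groups within each of the three preps. You should see the strong flash on top, the weak flash next and shutter closed at the bottom.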